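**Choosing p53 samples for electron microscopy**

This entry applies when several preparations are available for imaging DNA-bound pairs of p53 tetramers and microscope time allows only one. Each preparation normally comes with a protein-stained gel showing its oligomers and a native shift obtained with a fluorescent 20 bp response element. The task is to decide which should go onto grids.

Picking the strongest protein ladder could send empty assemblies to the microscope, because p53 oligomerizes without DNA.

1. Fix each binding reaction for 20 minutes in 0.025% fresh glutaraldehyde. Although duplexes react poorly, probe stays with fixed p53 in SDS.
2. Run unheated samples on 4–12% SDS gels at 4°C, since native shifts cannot size them.
3. Scan fluorescence before staining, to identify DNA carriers.
4. Favour a high ratio of double-tetramer dye (roughly 500 kDa) to single-tetramer dye (260 kDa). Good sites give about 0.6. Geometry still requires microscopy.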